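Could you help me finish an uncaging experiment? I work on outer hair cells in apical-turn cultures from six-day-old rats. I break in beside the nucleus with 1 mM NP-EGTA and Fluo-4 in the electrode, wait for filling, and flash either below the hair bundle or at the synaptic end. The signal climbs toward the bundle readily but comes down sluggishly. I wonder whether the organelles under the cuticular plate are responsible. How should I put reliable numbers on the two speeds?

Your sluggish signal is the one travelling toward the electrode. That electrode holds a practically unlimited supply of unphotolyzed NP-EGTA, a calcium chelator, and it also dialyzes away the cell's own buffers. It probably soaks up approaching calcium. The mechanism has not been proved, but this arrangement can slow spread severalfold and produce a directional bias by itself. Before pursuing organelles, see whether the difference survives in cells you never patch.

1. Dissolve NP-EGTA AM and Fluo-4 AM in DMSO at 4 mM each. These esters cross the membrane, so you need no electrode.
2. When the cultures are ready, bring each ester to 20 µM in DMEM containing 250 µM sulfinpyrazone, which helps the cells retain dye.
3. Give the cultures 40 minutes at 37°C, wash them three times with L-15, and go straight to imaging at room temperature. Use a confocal if the neighboring cells glow too much.
4. Aim a UV spot about 5 µm across at one pole. Try roughly 5 ms, extending it only enough to see the other pole respond. Collect both directions from every loading batch.
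5. Average each pixel before the flash to get F₀, then map (F − F₀)/F₀ over axial position and time. Plot distance against the time to half of the local peak, and take the slope as your speed.
6. Turn the flash down if bigger responses have longer plateaus, since the dye may be saturating. Watch also for a late spatial peak away from the spot, which suggests release from stores.
7. Compare responses of similar size from the same batch.

You will lose known concentrations and still add some buffering, but that costs less than an artifact shaped like your hypothesis. I would not rely on patching mid-cell, which is untested and leaves the suspected sink in the path. If an asymmetry persists in intact cells, your organelles become worth investigating.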